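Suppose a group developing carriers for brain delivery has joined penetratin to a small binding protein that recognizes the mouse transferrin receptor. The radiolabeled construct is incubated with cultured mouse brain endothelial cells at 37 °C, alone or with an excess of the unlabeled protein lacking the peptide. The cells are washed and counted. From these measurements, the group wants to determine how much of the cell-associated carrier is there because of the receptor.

Write the total signal as three contributions: receptor binding S, background D that the competitor removes, and background R that it leaves. We must allow for D because peptide-free competitor can lower a penetratin conjugate's binding even on receptor-negative cells.

If competition removes a fraction f of receptor binding, the total and blocked readings are:

T = S + D + R

B = (1 − f)S + R

Hence T − B = fS + D. This can exceed S or fall below it, so it provides no bound. A plateau with increasing competitor cannot isolate D, and cell-free wells lack the surface on which it arises.

Receptor-negative cells supply the missing term. For them, T′ = D′ + R′ and B′ = R′, so their drop is D′. Provided D′ ≈ D and f ≈ 1:

S ≈ (T − B) − (T′ − B′)

The procedure follows from these assumptions.

1. Measure all four quantities at equal cell amount, concentrations, time and temperature. Prefer a knockout of the same line, if viable, since residual receptor causes overcorrection.
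2. Confirm that the labeled, peptide-free protein blocks almost completely and scarcely binds the negative cells.
3. Separate surface and internalized activity by cold acid washing, and normalize to added activity and cell amount.
4. Compute S and the specific fraction S/T. For independent means, the variance of S is the sum of their four variances.
5. Examine B − B′ = (1 − f)S + (R − R′). A value near zero supports the correction. A positive value calls for titrating competitor on both lines and reporting S as approximate.

Repeat this for every peptide or stereoisomer. Without negative cells, call T − B only "blockable." The effect rests on limited nanobody evidence and the correction is unvalidated, so D′ must be measured for this protein. If it is zero, ordinary subtraction is recovered.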